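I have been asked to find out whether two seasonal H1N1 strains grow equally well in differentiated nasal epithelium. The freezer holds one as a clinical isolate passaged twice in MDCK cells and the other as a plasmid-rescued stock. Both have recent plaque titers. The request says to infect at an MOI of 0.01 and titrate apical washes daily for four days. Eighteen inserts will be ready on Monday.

Matching plaque units won't match defective interfering particles, which the isolate may have gained during passage. Even at 0.01, they could make it look unfit. I'll spread my inserts over MOIs of 0.001, 0.01 and 0.1, three per strain at each, and declare 0.001 primary now. Support for that dose is thin, so I'll check that every insert becomes infected and overlay the curves. If the isolate trails at every dose before the plateau, I'll favor a strain difference. If it trails only at higher doses, its stock is probably responsible.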